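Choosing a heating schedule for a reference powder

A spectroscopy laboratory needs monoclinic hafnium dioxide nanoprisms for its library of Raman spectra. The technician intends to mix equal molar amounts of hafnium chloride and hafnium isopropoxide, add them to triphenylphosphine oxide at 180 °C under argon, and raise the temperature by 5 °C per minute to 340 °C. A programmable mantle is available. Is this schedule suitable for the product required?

The schedule is suitable. The temperature at which these precursors are added matters in trioctylphosphine oxide, where a slow ramp gives monoclinic rods and addition at 340 °C gives roughly 4 nm dots that appear tetragonal by diffraction. The solvent here, however, is triphenylphosphine oxide. In that liquid the ramp produces monoclinic prisms, and adding the powder hot makes essentially no difference to their size or shape. The technician would gain nothing by opening the flask at full temperature, and should add the powder at 180 °C and run the program as planned.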